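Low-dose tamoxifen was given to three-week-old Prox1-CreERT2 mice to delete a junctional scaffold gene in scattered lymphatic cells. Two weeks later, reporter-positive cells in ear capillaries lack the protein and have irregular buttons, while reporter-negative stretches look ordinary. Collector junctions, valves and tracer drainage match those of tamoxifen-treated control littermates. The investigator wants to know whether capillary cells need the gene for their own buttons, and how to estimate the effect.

A button measurement can be thought of as a normal value, B, plus a local effect of gene loss, L, plus any effect of damage to the collector downstream, D. This sum is bookkeeping, since real effects need not add neatly.

A deleted capillary cell then gives B + L + D, an undeleted cell in the same network gives B + D, and a control littermate gives B.

D matters when collectors are severely disrupted. Images of juvenile ears indicate that even unrecombined capillaries can then lose their orderly buttons within two weeks. In that setting, spared cells cannot stand in for normal ones, and the difference between mutant and control mixes L with D.

Here, the collectors have normal junctions and valves, and they drain normally. There is no collector failure to pass on, so D can be set to zero. The usual mosaic comparison is valid, and L equals the deleted-cell mean minus the undeleted-cell mean.

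1. Select capillaries by their blind ends and network position, supported by LYVE1, so that equivalent segments are compared.
2. Assign cells using the reporter and loss of the protein. Keep borders between deleted and undeleted cells in a separate category, because both cells build a junction.
3. Measure button length, spacing and orientation with the genotype channels hidden. Do not count discontinuity itself as a defect, since it is normal in capillaries.
4. Set normal ranges from the control littermates.
5. Calculate L for each measure within each mouse, then report its mean and confidence interval across mice.

A consistent difference that follows the deleted cells supports a cell-autonomous requirement in capillaries. The investigator can draw that conclusion from these animals without adding a collector-specific cross.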